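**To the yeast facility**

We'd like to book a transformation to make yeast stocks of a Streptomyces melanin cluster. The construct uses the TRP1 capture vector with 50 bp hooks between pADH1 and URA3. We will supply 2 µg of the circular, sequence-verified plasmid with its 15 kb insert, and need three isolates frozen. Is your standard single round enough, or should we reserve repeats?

**Reply**

A design that confines its homology to a small gap in a selection cassette can upset a schedule. Captures with these hooks sometimes fail repeatedly, probably because so little homology recombines poorly. For a new capture we would suggest 1 kb arms around the cassette, with the cut between promoter and gene.

That difficulty requires yeast to join the vector to genomic DNA. Your plasmid is already complete and circular, so the cells need only take it up and maintain it, and hook length has no bearing on either.

Book one round. We will transform it uncut, select without tryptophan, and freeze three isolates as usual.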